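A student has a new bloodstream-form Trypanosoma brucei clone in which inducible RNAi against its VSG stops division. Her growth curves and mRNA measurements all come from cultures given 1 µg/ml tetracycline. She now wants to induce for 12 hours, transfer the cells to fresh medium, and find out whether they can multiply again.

**Why change her induction?**
It supplies hundreds of times the likely requirement. Carryover could prolong silencing and disguise a reversible arrest.

**Which inducer should she choose?**
She should try doxycycline near 300 pg/ml, which can permit recovery after washing despite its potency. Tetracycline takes about 2 ng/ml and, on slim evidence, is more variable.

**How does she set the final dose?**
Clones differ, so she should test 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml using tetracycline-free serum, then select the lowest that reproduces her routine arrest in every repeat.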